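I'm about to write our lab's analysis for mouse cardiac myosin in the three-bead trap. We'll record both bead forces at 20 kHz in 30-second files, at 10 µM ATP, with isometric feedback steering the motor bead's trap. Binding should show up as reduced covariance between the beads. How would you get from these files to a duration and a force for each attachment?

Bear in mind that you are inferring contact from how two things move, and other influences can briefly imitate the motion that means "free". Taken literally, such a signal divides one continuous episode into several.

With feedback running, cardiac myosin can stay on actin through a covariance spike lasting a few milliseconds, whose origin is uncertain. A program using covariance alone would report lifetimes that are too short, and would underestimate the early pieces' forces by taking their baselines under load. Your motor would seem faster and weaker than it is.

Have the program rejoin those pieces before it filters or measures anything. Choose the shortest window that separates bound from unbound covariance, usually 8–15 ms, and fit two Gaussians per file. Take passages from the unbound mean to the bound mean and back as candidates, timing them at the threshold of least overlap.

Next, merge across every gap that meets two conditions: it is shorter than twice the window, and motor-bead force does not return to baseline. Discard events that are still shorter than two windows. For the rest, take the duration up to the final detachment, average force with 2 ms trimmed from each end, and subtract the baseline about 4 ms after release, once you have confirmed that your instrument relaxes by then.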